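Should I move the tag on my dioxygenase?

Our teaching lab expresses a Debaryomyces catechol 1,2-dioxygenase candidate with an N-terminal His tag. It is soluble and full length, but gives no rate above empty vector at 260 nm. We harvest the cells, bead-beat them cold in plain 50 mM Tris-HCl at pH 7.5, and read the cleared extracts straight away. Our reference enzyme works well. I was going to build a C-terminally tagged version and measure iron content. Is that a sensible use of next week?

Yes, build the second construct and measure the iron.

There are circumstances in which I would ask you to repeat the lysis first. A yeast enzyme of this kind can be almost completely inactivated by Roche cOmplete EDTA-free tablets, and EDTA can suppress it too. Freezing can destroy activity, and crude extract can fade overnight in the refrigerator. Those warnings rest on a single enzyme, but they justify retesting any negative with such a history. Your cells go directly from harvest into plain Tris and then into the assay, so none of them applies, and your result is a fair reason to examine the protein itself.

Express the two tagged versions side by side, adding an untagged one if convenient. Keep your present extraction and controls, and compare rates after subtracting the empty vector. Measure iron in purified, desalted protein, since a soluble band says nothing about whether the metal site is filled. If iron is present and every version stays inactive, try related substrates before proposing a different annotation.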